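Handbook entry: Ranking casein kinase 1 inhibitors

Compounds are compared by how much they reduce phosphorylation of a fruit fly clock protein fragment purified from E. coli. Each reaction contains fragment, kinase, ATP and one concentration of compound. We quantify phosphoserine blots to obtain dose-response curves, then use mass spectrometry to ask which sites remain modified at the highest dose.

1. Blot and map the untreated fragment before testing compounds. Host kinases can phosphorylate a eukaryotic protein on serine, threonine and tyrosine although it has no kinase domain. That phosphate would make complete inhibition look partial. Its frequency is not established, so check each preparation. If yours is negative, routine controls are enough.

2. Reserve one batch for the whole series, because its baseline applies only to that batch.

3. Retain the baseline measurement even after phosphatase treatment, which may remove only some phosphate. Remove or inhibit the phosphatase so that it cannot erase new product.

4. Calculate R, the unsaturated phospho-signal divided by the fragment amount. Fractional activity is (R with compound − R without kinase) / (R with vehicle − R without kinase). The subtraction excludes starting phosphate. Confirm that the vehicle increase is reproducible and requires ATP and active kinase.

5. If background overwhelms that increase, switch to gamma-labelled radioactive ATP, which leaves existing phosphate invisible.

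6. Analyse untreated fragment alongside the mapping samples. A site indicates continuing kinase activity only if it exceeds its starting level.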